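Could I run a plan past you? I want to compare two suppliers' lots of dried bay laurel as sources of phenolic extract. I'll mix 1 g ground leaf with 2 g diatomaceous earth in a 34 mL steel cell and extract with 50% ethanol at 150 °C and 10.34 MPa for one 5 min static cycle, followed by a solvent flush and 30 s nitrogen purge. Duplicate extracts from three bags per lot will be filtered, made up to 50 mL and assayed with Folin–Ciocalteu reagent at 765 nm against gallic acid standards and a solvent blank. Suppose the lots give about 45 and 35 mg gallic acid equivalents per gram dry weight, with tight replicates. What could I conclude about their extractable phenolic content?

Heat is the step most likely to do more than its intended job. At 150 °C some phenolics degrade, but exposure lasts only minutes in a closed cell with little oxygen. Hydrolysis products usually retain Folin-reactive phenolic groups, and heat improves release from the leaf, so a cooler extraction would probably give no more. To create this gap, one lot would need to lose about 22% more of its signal than the other, which is unlikely for the same dried species.

Heating can also generate reducing products from sugars, which the solvent blank cannot reveal. These may raise both readings somewhat, but a 10 mg/g difference between lots is implausible after so short a treatment.

The diatomaceous earth, steel and filter could retain phenolics through adsorption or traces of iron. However, 50% ethanol and the flush limit retention, and any small loss from tens of milligrams should be similar for both lots.

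The first lot can therefore be taken as the richer source under this extraction, by about 10 mg gallic acid equivalents per gram dry weight, or roughly 29%. The conclusion applies to Folin-reactive total phenolics in these two lots, and the plan is sound for that purpose.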